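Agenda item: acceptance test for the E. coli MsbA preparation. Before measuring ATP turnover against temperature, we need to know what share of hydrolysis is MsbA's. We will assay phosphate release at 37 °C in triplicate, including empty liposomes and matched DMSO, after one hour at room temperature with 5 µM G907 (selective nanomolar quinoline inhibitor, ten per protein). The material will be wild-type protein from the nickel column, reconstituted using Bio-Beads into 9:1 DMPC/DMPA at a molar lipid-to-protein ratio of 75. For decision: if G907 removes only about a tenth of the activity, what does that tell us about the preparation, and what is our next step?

Ten inhibitors per protein at 5 µM puts MsbA at 0.5 µM and lipid at about 38 µM. There is enough G907 to fill the sites, so simple titration by the protein would not explain a weak effect. Matched DMSO accounts for the solvent, empty liposomes cover background phosphate and spontaneous hydrolysis, and triplicates should easily distinguish a tenth from near-complete inhibition.

To turn the fraction inhibited into MsbA's share, though, you need G907 to silence essentially all the MsbA in these particular membranes. It is a hydrophobic compound that binds a conformation-dependent pocket within the transmembrane region, so nanomolar potency in detergent or another lipid need not carry over. DMPC makes a thin bilayer and melts near 24 °C, and DMPA raises that transition. Your preincubation would therefore take place in a crowded membrane that is probably at least partly gel. Warming to 37 °C might relieve an access problem, but would not necessarily restore binding if the lipid favors a different conformation.

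Contamination is credible too, because a single nickel column can pass ATPases whose high turnover outweighs their faint appearance on a gel. A ten percent drop thus fits either mostly foreign activity or mostly MsbA that responds poorly to the drug. Adding more G907 would leave another negative result just as ambiguous, and vanadate inhibits too many other enzymes to assign ownership.

If you get that result, record MsbA's share as undetermined and keep the preparation. The next step is to take a catalytically impaired mutant, such as E506Q, through identical expression, purification and reconstitution, and assay it at matched protein. If it retains only a small fraction of wild-type activity, the hydrolysis is largely MsbA's, so drop G907 as the acceptance criterion and begin the temperature series. If it retains much of the activity, add a size-exclusion step and requalify the material before measuring any temperature dependence.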